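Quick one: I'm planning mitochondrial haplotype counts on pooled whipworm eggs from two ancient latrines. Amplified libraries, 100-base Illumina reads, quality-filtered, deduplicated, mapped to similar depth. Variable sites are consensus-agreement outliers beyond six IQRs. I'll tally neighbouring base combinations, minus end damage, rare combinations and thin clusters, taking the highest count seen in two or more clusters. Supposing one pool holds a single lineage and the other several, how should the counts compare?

Let's draw the single-lineage pool first. Every read comes from the same sequence, so disagreements are mostly damage or error. An outlier rule can still flag sites here, especially if the interquartile range is tiny, so we should ask whether those sites could become extra haplotypes.

After quality filtering, sequencing errors run at roughly one per thousand bases and are mostly scattered. Deduplication stops one early PCR error from being counted repeatedly, and removing end damage deals with most deamination. To raise our final count, a false combination must recur in independent molecules, clear the rarity cutoff, and do so in at least two clusters. Provided that cutoff excludes singletons and sits well above background, we might occasionally get a spurious second haplotype, but several are unlikely. Similar depth also gives both pools similar opportunities for error.

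Now we draw the mixed pool. Real lineages carry linked differences that recur across reads and clusters, which is exactly what the filters retain. We can lose lineages that are rare or identical over a read's length, but erasing the contrast would require nearly all of them to be hidden that way. That is unlikely for reasonably abundant, distinct lineages.

So we should expect the mixed pool to give the higher count. The single-lineage pool should give one haplotype, or no qualifying variable clusters, with an occasional two. The mixed pool should give two or more, often several, which we read as a minimum number of maternal lineages rather than a count of worms.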